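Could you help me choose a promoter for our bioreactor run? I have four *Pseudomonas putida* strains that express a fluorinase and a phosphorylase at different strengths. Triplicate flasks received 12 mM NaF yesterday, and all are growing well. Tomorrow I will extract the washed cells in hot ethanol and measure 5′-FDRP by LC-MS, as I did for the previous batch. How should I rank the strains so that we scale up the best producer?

Save tomorrow's supernatants, because they probably hold most of your product. Although 5′-FDRP is charged, it collects mainly outside fluoride-fed *P. putida*. Good growth is no reassurance, since fluoride can damage membranes without changing the growth curve. A pellet ranking could simply favor whichever strain retains the most.

1. Collect medium, wash, and pellet from a known volume of each culture, and determine the cell dry weight.
2. Prepare submicromolar standards in spent medium from a nonproducer. Spike parallel samples, including pellets before extraction, to measure recovery.
3. Calculate each fraction's amount as concentration times volume divided by recovery, scaled to the same culture volume.
4. Add the three amounts and divide by dry weight. Rank the promoters on this total, and retest any whose differences fall within replicate scatter. Leave out the previous batch unless you kept its medium.

Today, also stain samples with propidium iodide, normalizing to cell density. Include equimolar NaCl, no-salt, and nonproducer controls when you repeat this. Extra staining would indicate damage, but would not exclude export.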